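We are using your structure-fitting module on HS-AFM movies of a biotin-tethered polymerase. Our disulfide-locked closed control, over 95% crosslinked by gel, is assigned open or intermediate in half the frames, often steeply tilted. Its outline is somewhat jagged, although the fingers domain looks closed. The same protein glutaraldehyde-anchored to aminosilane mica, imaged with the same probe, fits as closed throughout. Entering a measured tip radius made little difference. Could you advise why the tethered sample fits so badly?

Most likely the polymerase is wobbling on its tether. Successive scan lines catch different poses, and because every pixel counts equally, the fit tilts or opens the model to match the jagged outline at the expense of the fingers. Your anchored control supports this and argues against a probe problem.

To check, scan faster over fewer lines, which should reduce the false assignments unless the wobble is much faster still. The simplest fix is firmer attachment, using a shorter linker, a second biotin, or aminosilane without glutaraldehyde, provided the enzyme stays active.

For existing movies, restrict tilt to about 20 degrees from the resting orientation, reject frames with poor agreement between adjacent lines, and leave near ties unassigned. Static templates can still pick wrong states. If so, render closed through open MD snapshots line by line, jittering each line's pose (initial standard deviations 0.9 nm laterally, 2.5 degrees in tilt, 5 in plane) until they span your frames' raggedness. Train a classifier and denoiser on these, allowing a few GPU-days. Assign the state first, then fit only that state's orientation to the denoised image.

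Success on simulations may not carry over, so require that the tethered locked control reads at least 90% closed and an open sample still reads open with identical settings.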